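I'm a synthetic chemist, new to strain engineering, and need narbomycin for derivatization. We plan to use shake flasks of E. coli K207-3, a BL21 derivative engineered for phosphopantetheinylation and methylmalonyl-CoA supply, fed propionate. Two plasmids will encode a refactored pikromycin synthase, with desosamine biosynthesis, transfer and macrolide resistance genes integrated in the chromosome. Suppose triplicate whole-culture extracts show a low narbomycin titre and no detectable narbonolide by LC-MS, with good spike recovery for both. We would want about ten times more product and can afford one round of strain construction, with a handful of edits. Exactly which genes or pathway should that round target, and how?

My first reading is that absent narbonolide means glycosylation keeps up, making the synthase or its precursor supply limiting. Whole-culture extraction and good spike recovery argue against aglycone hiding in cells or being lost during workup. But that reading assumes narbomycin is the only destination for narbonolide, and only two compounds have been counted.

The transferase DesVII, with its partner DesVIII, accepts a range of TDP-sugars. E. coli makes its own from TDP-4-keto-6-deoxyglucose, which is also the desosamine precursor. Those host pathways support envelope synthesis, while desosamine depends on four further foreign enzymes expressed from the chromosome, including the radical SAM enzyme DesII, working in aerated flasks. A narbomycin titre of 5 mg/L would be only 10 µM, so host sugar flux could readily rival it. Scarce TDP-desosamine could therefore leave both measured compounds low, with the macrolactone accumulating as other glycosides. More synthase would then mostly make more byproduct.

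For redirection alone to give tenfold, about nine tenths of the macrolactone must be going astray, which should be conspicuous. Before building, I would search full-scan LC-MS data for adducts of neutral masses near 498.3, 514.3 and 539.3, corresponding to deoxyhexosyl, hexosyl and acetamidodideoxyhexosyl narbonolide. If other glycosides are absent or minor, my reading is wrong, and the round belongs to synthase expression instead.

With moderate confidence, and subject to that check, I would target TDP-desosamine supply. I would delete the competing branches at rmlC, wecE and vioA, as present in this strain's genome, preserving rmlA and rmlB, which make the shared precursor. In the same round I would add a strongly expressed second copy of desI, desII, desV and desVI. Tenfold is plausible if the wrong glycosides dominate, though I would not count on all of it.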